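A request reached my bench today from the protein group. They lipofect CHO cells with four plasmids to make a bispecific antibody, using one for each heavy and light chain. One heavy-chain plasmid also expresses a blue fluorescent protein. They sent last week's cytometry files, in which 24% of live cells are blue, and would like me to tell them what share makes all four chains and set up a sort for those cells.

Blue tells me about one chain. Premixing delivers plenty of DNA, often thousands of copies per cell, but perhaps only a third of expressing cells detectably express all four plasmids. I need to see each one.

First, I will have a distinguishable reporter placed on every construct. If the sorter cannot resolve four plus a viability dye, I will ask to pair the chains on two plasmids, each with its own color.

Second, I will transfect each plasmid alone for compensation. I also need mixtures that leave out one plasmid at a time, which will set the threshold for each missing color.

Third, I will gate live singlets and require every reporter to exceed its threshold. The group will get both the any-positive and all-positive percentages.

Fourth, I will pilot their present DNA total against a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. I expect extra DNA to cost viability without rescuing co-expression. The all-positive fraction will set the culture size.

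Finally, I will rerun some sorted cells for purity and compare antibody output from complete, partial and negative populations.

For last week's files, I can only estimate. The complete fraction is the blue fraction × c / [c + q(1−c)], where c is the complete share of all expressing cells and q is the blue share of partial expressers. With four similarly behaving plasmids, q falls between 1/4 and 3/4. Taking c as 1/3 turns 24% into roughly 10–16%.

I will flag that range as provisional, since my c is borrowed from one human line and one lipid reagent. Efficient CHO transfection could do better, and a faint reporter could hide complete cells. The multicolor pilot will give me our own value.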